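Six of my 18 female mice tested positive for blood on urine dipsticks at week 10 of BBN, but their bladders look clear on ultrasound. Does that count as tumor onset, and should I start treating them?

No, I wouldn't count that as tumor onset or start treatment on it. At week 10, BBN has usually produced inflammation, hyperplasia and perhaps dysplasia, which can bleed a little, and females tend to develop bladder tumors later than males. Dipsticks also pick up blood from bladder expression or contamination from the genital tract or feces. Ultrasound misses flat lesions such as carcinoma in situ, so a clear scan only tells you there is no visible bladder mass.

Retest all 18 on two or three separate days, using freely voided urine on clean Parafilm and reading the strip at the specified time. Include untreated females if you have them. Positives that disappear, or also occur in controls, suggest a collection artifact. For persistent positives, check fresh sediment for red cells, and culture the urine if you see many white cells or bacteria.

Meanwhile, keep to your BBN schedule and scan every two weeks, moving to weekly for anything suspicious. Scan with the bladder comfortably full, since folds in an empty one mimic tumors, and collect urine on a different day. Masses commonly appear around weeks 16 to 24, sometimes later in females.

If your females are BALB/c, the blood may come from higher up. On BBN they can develop carcinoma of the renal pelvis or ureter this early, and may decline without ever showing a bladder mass. In that strain, watch weight closely, scan the kidneys for dilation or masses, and section both kidneys and ureters at any necropsy before relying on bladder scans for enrollment.

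For a study of established bladder tumors, I would enroll each mouse once a mass of predefined size, say 1 to 2 mm, is seen in two planes on consecutive scans. Randomize as they qualify, balancing for tumor size. Starting everyone at a fixed week is the better design if your question is prevention of progression, in which case spread these six evenly across the arms. If you need to know the current stage, histology on two or three positive and negative mice is the direct test, though costly in a cohort of 18.

Visible bleeding, straining, pallor or weight loss warrants a prompt veterinary check whatever the scan shows.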